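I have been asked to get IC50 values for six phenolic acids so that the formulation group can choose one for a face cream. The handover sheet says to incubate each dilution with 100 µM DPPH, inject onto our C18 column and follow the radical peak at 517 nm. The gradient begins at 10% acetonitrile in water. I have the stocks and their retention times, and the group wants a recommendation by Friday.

First I must find how much DPPH this gradient requires. Water-rich separations reduce the radical to DPPH-H, so 100 µM might leave me no control peak, and every IC50 depends on that peak.

I will inject methanolic DPPH alone from 0.5 to 3 mM in 0.5 mM steps, using acid-free eluent and our actual gradient and injection volume. Then I will divide the radical area at 517 nm by the earlier DPPH-H area at 330 nm and work above the concentration where that ratio flattens, provided the detector is not saturated. I am pencilling in 2.5 mM, although only my own series can confirm it.

Five volumes of 3 mM DPPH and one of 3 mM phenolic acid would give 2.5 and 0.5 mM, and I can adjust the doses to bracket half inhibition. Even then, raw areas could overstate inhibition by roughly a tenth, so I will convert them to concentrations within my calibrated range before fitting. I will report the DPPH concentration beside each IC50, because the value depends on it.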